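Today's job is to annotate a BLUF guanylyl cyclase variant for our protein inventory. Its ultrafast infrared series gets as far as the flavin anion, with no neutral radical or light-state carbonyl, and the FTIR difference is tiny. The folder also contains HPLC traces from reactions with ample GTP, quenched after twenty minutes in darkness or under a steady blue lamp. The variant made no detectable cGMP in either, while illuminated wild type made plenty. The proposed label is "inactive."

The HPLC samples cover both sustained illumination and darkness, which settles this for me. I would hesitate if the label rested on infrared alone, because steady light can accumulate a state formed too rarely to see per flash, and difference FTIR cancels protein that is already active. Here, the first would have produced cGMP under the lamp, and the second would have produced it in the dark. Neither happened, and wild type shows that the assay worked. I will enter "inactive under the conditions tested" and attach the detection limit.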